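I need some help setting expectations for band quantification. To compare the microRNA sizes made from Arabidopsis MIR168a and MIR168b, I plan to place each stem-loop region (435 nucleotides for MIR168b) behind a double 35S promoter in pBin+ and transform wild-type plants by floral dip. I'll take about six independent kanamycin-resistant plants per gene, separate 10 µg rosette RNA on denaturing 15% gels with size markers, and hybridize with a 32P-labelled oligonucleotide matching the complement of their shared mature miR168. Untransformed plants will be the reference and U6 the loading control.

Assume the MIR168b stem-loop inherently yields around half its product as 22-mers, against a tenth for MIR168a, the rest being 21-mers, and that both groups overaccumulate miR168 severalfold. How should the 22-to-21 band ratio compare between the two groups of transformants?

Let's imagine that U6 and the markers look fine but our ratios mislead us, and work backwards. One thing those controls can't tell us is which gene made each molecule. The probe detects both sizes from the transgene and from both endogenous genes, so we measure a mixture. To hide the difference, endogenous miR168 would have to dominate, and severalfold overaccumulation tells us it doesn't.

We can put rough numbers on that. Suppose total miR168 rises fourfold, giving three parts transgenic to one part endogenous, and the endogenous pool is 15% 22-mer. For MIR168b we get 1.65 parts 22-mer to 2.35 parts 21-mer, a ratio of about 0.7. For MIR168a we get 0.45 to 3.55, or about 0.13.

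Could the construct itself create the size difference? Both stem-loops share a promoter, vector and host, and DCL1 positions its cuts mainly by local hairpin structure, which a 435-nucleotide region should comfortably preserve. An artifact would have to shift cleavage in one hairpin selectively across independent insertions. That is unlikely, as insertion position mainly changes how much RNA we get.

So we should expect a clearly higher 22-to-21 ratio in the MIR168b transformants, with a doublet approaching equal intensity, against a dominant 21-mer and faint 22-mer for MIR168a. The inherent ratios are 1 and about 0.11, a ninefold difference. Assuming similar stability of the two sizes, endogenous background should soften that to roughly four- to sevenfold, with the strongest MIR168b expressers coming closest to 1.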